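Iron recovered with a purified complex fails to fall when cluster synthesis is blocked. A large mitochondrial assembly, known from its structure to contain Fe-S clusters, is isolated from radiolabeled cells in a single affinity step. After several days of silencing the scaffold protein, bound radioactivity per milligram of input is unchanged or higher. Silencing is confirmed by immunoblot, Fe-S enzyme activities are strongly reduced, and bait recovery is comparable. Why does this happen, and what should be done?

The likeliest explanation is that non-cluster iron is copurifying. Blocking Fe-S synthesis activates the iron starvation response, so cells import more label and mitochondria accumulate poorly soluble ferric deposits. These can follow a large assembly through one affinity step and mask real cluster loss.

This doesn't happen in every lab or preparation, so check with a parallel pull-down from untagged cells, with and without silencing, counting the inputs too. Higher counts in the silenced mock point to deposits, although a clean mock cannot exclude iron stuck to the complex itself. Don't rely on subtracting the mock.

For a better specificity test, tag a non-ligating subunit and silence the ligating subunits, covering every cluster. This should leave iron regulation alone and bring counts toward background. Trust the comparison only if lysate radioactivity per milligram stays similar, and blot for partners, since assembly may suffer.

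If you need the scaffold knockdown:

- For deposits, harvest earlier, clear the lysate harder without pelleting the assembly, wash with 1 mM EDTA if the complex tolerates it, and elute specifically. Then run a sucrose gradient and count only iron that peaks with the complex.
- If the label was added before depletion, stable old complexes may retain it. Start labeling after enzyme activities fall.
- If uptake has risen, higher specific activity can offset lower occupancy. Compare against a known Fe-S protein from the same lysate, though deposits can contaminate that pull-down too.

Express results per recovered intact complex, and blot for the cluster-binding subunits, which can be lost while the bait persists. Dividing by total cellular radioactivity alone can create an apparent decrease.

If the counts remain ambiguous, compare wild type with cluster-ligand cysteine mutants without scaffold silencing, which avoids the iron overload, and check that the mutants are expressed and still assemble.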